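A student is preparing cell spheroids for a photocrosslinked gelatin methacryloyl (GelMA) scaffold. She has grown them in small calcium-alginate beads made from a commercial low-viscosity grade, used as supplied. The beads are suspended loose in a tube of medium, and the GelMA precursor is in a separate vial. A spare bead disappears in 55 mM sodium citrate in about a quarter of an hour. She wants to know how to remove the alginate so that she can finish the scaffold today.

An ordinary citrate wash is the right choice. Let the beads settle, replace the medium with 55 mM sodium citrate in phosphate-buffered saline, and mix gently at 37 °C until they dissolve. Keep the exposure within 20 minutes to protect the cells. Collect the spheroids by gentle centrifugation, discard the supernatant and rinse twice. Check viability and look for remaining gel before casting.

More care is needed when GelMA has been crosslinked around alginate particles. Citrate takes away only the calcium, and the released chains must then diffuse through the surrounding network. Chains of about 170 kDa, found even in low-viscosity grades, can remain for days. For that arrangement, one first shortens them to about 16 kDa by stirring the solution at 80 °C for three days. Results vary between laboratories, so clearance should then be checked with fluorescently labeled alginate.

These beads, however, are loose in liquid. No network stands between the dissolved chains and the wash, so they leave with the supernatant whatever their length. The student can proceed with the alginate she has.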